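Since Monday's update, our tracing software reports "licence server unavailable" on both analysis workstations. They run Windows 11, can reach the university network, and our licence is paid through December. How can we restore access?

The update has most likely reset the licence server address or left the software newer than the licence manager supports. Start by opening the licence settings on one workstation and comparing the server name and port with your original setup email or a machine that still works. Re-enter them if needed, using the full server name, and restart the program. Check for an old address in any licence file or environment variable too, as these can override the settings.

If the address is right, run Test-NetConnection SERVERNAME -Port PORTNUMBER in PowerShell with your own values. For a TCP licence server, this quickly separates a connection problem from a software one, since reaching the university network doesn't prove you can reach that service.

If TcpTestSucceeded is False, ask IT to confirm that the licence service is running and its ports are open. FlexNet systems, for example, need a second port for the vendor service. If the licence comes from a dongle or a service on your own computer, open services.msc and restart that service, then reinstall the vendor's current driver if it won't start.

If the result is True, ask whoever runs the server whether the licence manager and licence file support your new version. They may need to upgrade the manager or obtain a reissued file, even though you're paid up. Also have IT check that the firewall allows the updated program, because a changed installation path can invalidate the old rule. That's the first thing to check if Monday's update was to Windows itself.

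If it's still down today, send the vendor the exact error, licence log, old and new version numbers and port test result, and request a temporary offline licence. Meanwhile, you can reinstall the previous version on one workstation after backing up your tracings, settings and licence files. Avoid deactivating the licence while the server is unreachable, as you may be unable to reactivate it.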